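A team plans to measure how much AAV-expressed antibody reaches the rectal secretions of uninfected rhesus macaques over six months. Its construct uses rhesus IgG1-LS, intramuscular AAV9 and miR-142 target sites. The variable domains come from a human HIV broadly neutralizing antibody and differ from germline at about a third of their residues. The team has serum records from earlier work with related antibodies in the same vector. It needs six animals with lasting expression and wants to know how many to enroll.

Serum concentrations arise from a balance between secretion by muscle and clearance. With production rate P, distribution volume V and elimination constant k, the plateau is P/(Vk). Anti-drug antibodies (ADA) add a clearance term a, lowering it to P/[V(k + a)]. When a greatly exceeds k, little antibody remains to measure. Enrollment therefore depends on how often strong ADA develops.

Borrowing that frequency from HIV antibodies can mislead when the new antibody is lightly mutated, as a mouse hybridoma antibody often is, because heavy mutation correlates with ADA. Here the payload is itself a heavily mutated HIV antibody. The earlier records are the appropriate reference, and the usual allowance for losses applies.

1. Define success as remaining above the serum concentration needed for the secretion assay through six months.
2. Estimate the success probability p from records with matching dose, route and immune treatment. Calculate its confidence interval, since small primate cohorts give imprecise estimates.
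3. Treat animals as independent. The number of successes X among n animals is then binomial, with mean np. Setting np = 6 gives n = 6/p, or twelve animals if p is assumed to be one half.
4. Allow for chance, because meeting the target on average still leaves frequent shortfalls. Calculate Pr(X ≥ 6) by summing C(n, j) × p^j × (1 − p)^(n − j) from j = 6 to n. Choose the smallest n giving the desired assurance. For p = 0.5 and at least 80% assurance, that is fifteen.
5. Repeat with lower plausible values of p. If enrollment becomes impractical, consider transient immunosuppression with veterinary advice, and pilot it before assuming a benefit.
6. Enroll AAV9-seronegative animals, measure ADA alongside serum antibody, and report every loss of expression.

The team should proceed with its historical failure rate and state that the secretion results describe animals that maintained expression.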